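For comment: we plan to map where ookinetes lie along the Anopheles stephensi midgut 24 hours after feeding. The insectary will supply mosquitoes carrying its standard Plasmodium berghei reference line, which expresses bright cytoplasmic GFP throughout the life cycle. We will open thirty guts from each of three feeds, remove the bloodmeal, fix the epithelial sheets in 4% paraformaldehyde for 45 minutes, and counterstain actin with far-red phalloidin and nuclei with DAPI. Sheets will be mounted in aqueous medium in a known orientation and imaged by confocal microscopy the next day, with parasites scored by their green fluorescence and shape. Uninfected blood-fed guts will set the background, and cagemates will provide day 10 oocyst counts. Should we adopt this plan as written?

Everything here depends on green fluorescence surviving preparation and marking the right objects, so I'll start there. GFP generally tolerates 45 minutes of paraformaldehyde, and aqueous mounting with next-day imaging avoids the solvents and long storage that would worry me. The line is bright throughout the life cycle, so there is no gap in expression at the ookinete stage. Far-red phalloidin and DAPI leave the green channel clear.

Might gut autofluorescence pass for parasites? Blood-fed tissue does glow, but the meal is removed, uninfected fed guts define the background, and shape supplies another criterion. Parasites left in the meal will be discarded, which suits a map of those associated with the epithelium. Actin and confocal depth will show where each sits in the sheet, and the known orientation preserves the gut's axis.

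Is the timing right? From what I know of P. berghei at its usual cool rearing temperature, 24 hours falls within the main period of midgut crossing. Infection intensity varies considerably among mosquitoes and feeds, but ninety guts across three feeds should accommodate that, and the oocyst counts will show whether each feed was productive.

The strongest objection I can find is that killed ookinetes lose cytoplasmic GFP, so some would go unseen. A surface antibody would reveal many of them, and I would want one if the aim were to measure killing or count every invasion attempt. But the stated aim is to locate ookinetes at one time point, and I know A. stephensi as a comparatively permissive host for this parasite. Scoring by fluorescence gives a meaningful map of intact parasites, and the plan claims nothing about those already destroyed. Extra staining would add handling of fragile sheets to answer a different question.

None of these objections gives me a reason to change the protocol. I am fairly confident it will deliver the intended map, and I would adopt it as written.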